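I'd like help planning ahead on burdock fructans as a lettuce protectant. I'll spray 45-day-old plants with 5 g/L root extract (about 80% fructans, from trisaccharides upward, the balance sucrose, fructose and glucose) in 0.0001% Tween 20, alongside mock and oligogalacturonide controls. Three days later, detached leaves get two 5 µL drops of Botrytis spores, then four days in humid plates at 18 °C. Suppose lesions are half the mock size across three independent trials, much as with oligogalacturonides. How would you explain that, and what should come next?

Lesion size reflects both fungal growth and the leaf's resistance, so I'd first ask what else in the spray could halve it. The free sugars total about 1 g/L, roughly 3 to 6 mM. Sugars can stimulate defences, but usually at tens of millimolar or more, and a millilitre retained on a plant adds only a milligram to tissue already holding far more. If the fructans were inert, I'd expect lesions close to mock size. The shortest fructans could well be active, but they belong to your fructan fraction, so they would only undermine a claim specifically about long chains.

Residue might also act directly on Botrytis, since it could redissolve in the inoculum drops. However, these carbohydrates are more likely to feed the fungus than inhibit it, which would work against the protection you see. The Tween is only about one part per million and should be matched in the mock. Neither is a persuasive explanation for halved lesions.

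I'd therefore read the result as real protection by the extract, most likely because its fructans induce or prime lettuce defences during the three days before infection. Matching oligogalacturonides shows comparable efficacy at these doses, though it doesn't establish a shared pathway. Next, I'd measure hydrogen peroxide, callose and defence transcripts before and shortly after inoculation. Changes before infection would indicate direct elicitation, while a faster or stronger response only after challenge would indicate priming. Alongside that, run a dose series and compare size fractions to locate the activity, including a matched 1 g/L sugar mixture and a spore germination test as inexpensive confirmation. Then move to intact plants to see how long protection lasts and whether it costs any growth.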